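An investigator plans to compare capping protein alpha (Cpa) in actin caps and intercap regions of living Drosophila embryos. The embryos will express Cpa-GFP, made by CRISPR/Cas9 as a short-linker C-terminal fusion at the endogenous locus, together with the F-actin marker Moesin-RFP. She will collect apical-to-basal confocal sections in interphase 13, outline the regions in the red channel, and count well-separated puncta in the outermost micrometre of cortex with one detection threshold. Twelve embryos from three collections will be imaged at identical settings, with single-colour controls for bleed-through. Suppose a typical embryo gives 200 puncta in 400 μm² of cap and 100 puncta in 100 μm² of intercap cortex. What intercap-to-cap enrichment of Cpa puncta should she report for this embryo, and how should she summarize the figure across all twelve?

The obvious reading comes from dividing each count by the area sampled. The cap has 200 puncta in 400 μm², or 0.5 per μm², and the intercap cortex has 100 in 100 μm², or 1.0 per μm². Caps contain more puncta in total because they cover more area, but the intercap density is twice as high.

This could be undone if puncta were detected much more efficiently in one region. For example, crowding might merge neighbouring spots, or bright cap actin might leak into the green channel. At these densities, however, there are roughly 1 to 2 μm² per punctum, compared with a lateral confocal resolution of about 0.25 μm, and the counted spots are well separated. Occasional merging would affect the denser intercap region more and slightly understate its enrichment. The single-colour controls address bleed-through. Both regions are also measured in the same embryo, over the same thin cortical layer and with the same threshold, so there is little reason to expect a detection difference approaching twofold. Drawing the boundaries in the red channel keeps the Cpa signal from influencing them, and tagging the endogenous gene avoids overexpression.

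For the group summary, the embryo is the unit of replication. She should calculate one intercap-to-cap density ratio for each, average the twelve log ratios, and back-transform the mean and its 95% confidence limits. Plotting all twelve values, marked by collection, will show their spread and whether the collections agree. Pooling all the puncta would give extra weight to heavily sampled embryos and hide variation between animals.

The straightforward reading holds. She should report a twofold intercap-to-cap enrichment in Cpa punctum density for this embryo, and the geometric mean of the twelve per-embryo ratios, with its confidence interval, for the experiment.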